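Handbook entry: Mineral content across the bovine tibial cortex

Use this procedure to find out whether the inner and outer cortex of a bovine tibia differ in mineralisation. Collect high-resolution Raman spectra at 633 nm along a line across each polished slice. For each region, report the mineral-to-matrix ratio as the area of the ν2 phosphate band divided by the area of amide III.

1. Subtract the background with no anchor between 380 and 410 cm⁻¹. The organic matrix produces a shoulder there, near 393 cm⁻¹, and anchoring on it can remove real phosphate signal.
2. Average each region's spectra, because the model below describes averaged, high-resolution data. Confirm that it is stable before using it on noisy single points.
3. Fit 375–500 cm⁻¹ with four phosphate Gaussians and a fifth near 392 cm⁻¹, so that the shoulder has its own area.
4. Add only the four phosphate areas, then divide by amide III. This is the essential step, since integrating the entire band counts matrix as mineral and inflates the ratio.
5. If fitting is impractical, integrate 410–460 cm⁻¹, which misses the shoulder. Both routes are recommendations, made without a direct comparison.
6. Apply no fixed correction. Organic signal beneath the band supplies roughly 15% of that window's area in bovine cortex and may enter the fit too, but that figure is only a guide to scale.
7. Process inner and outer cortex identically, so that their ratios are comparable.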